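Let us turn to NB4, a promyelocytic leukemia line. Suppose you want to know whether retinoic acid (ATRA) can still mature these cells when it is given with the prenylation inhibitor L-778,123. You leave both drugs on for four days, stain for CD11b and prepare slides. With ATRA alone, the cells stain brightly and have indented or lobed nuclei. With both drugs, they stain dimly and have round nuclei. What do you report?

You report nothing until you have looked at the RNA. CD11b reaches the surface in vesicles, and vesicle traffic needs prenylated proteins. In HL60 cells, this drug suppresses both surface CD11b and nuclear lobes while differentiation continues. Your two observations can therefore agree and both mislead you.

Grow untreated, inhibitor-only, ATRA-plus-vehicle and combination cultures, and measure ITGAM, ITGB2 and JAML by RT-qPCR. Subtract a stable reference gene's Ct from each target's, then subtract the untreated difference to get ΔΔCt. Fold change is 2^(−ΔΔCt). If the combination follows ATRA's pattern, well above the other two cultures, the program is running. A block requires failed induction in viable cells.

Then confirm function. Wash duplicates of both ATRA cultures at 24 hours, returning ATRA to both if the control needs it. On Day 4, look for surface CD11b and a respiratory burst, even if the nuclei stay round.

Remember that the evidence comes from HL60 alone and the trafficking explanation is inferred. Let your ATRA controls show whether these genes and timings suit NB4.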